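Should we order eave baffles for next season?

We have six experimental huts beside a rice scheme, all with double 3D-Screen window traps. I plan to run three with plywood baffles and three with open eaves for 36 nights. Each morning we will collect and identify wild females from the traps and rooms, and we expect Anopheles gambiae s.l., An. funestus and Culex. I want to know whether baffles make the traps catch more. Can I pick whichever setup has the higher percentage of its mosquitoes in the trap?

Base the order on the number trapped per hut-night. Baffles can lift the trap's share of female anophelines by roughly 20 percentage points without detectably increasing its catch.

The share is T/(T+R), where T is the trap count and R is the room count. If they start equal and R halves, the share climbs from half to two-thirds without one extra mosquito being trapped. Lower room counts are probably the main reason the share rises with baffles. Whether baffles simply keep mosquitoes out or steer a larger fraction of entrants into the trap is unsettled, and separating those possibilities takes measurements of entry and exit.

The pattern is known for your type of trap at one Tanzanian site, but findings vary between labs, so check it in your huts:

1. Run both setups on the same nights, rotating baffles and sleepers so that neither stays with a hut or with the other.
2. List T, R, their total and the share for every hut-night. Keep anophelines apart from culicines and split by species. An. funestus and Culex catches may sometimes rise with baffles even when others do not.
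3. Estimate a baffled-to-open ratio and confidence interval for each count. A negative binomial model such as `count ~ treatment + hut + sleeper + (1 | date)` is suitable. With open eaves as the reference, exponentiate the treatment coefficient and its limits.
4. Set the trap ratio beside the room ratio to see which count moves the share.
5. If you express catch as a percentage of control-hut counts, give those counts too, since modifying the controls can shift that denominator.

A trap interval wholly above one means more capture, and one wholly below means less. Anything else is no demonstrated gain, and is unresolved if it still includes a gain worth paying for. Order baffles for extra capture only if the interval for your target species lies above one.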